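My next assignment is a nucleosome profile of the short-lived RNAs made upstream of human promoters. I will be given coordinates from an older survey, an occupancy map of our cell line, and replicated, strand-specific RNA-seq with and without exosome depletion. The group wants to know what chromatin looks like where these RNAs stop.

Ordinarily I would average every coordinate, but that lets a subgroup's feature pass for the whole class's. In the S288c yeast array catalogue of unstable transcripts, the fifth that exosome-mutant RNA-seq does not recover produces most of the 3′ dip, quite probably through mislabelled entries. I need to see whether anything similar affects this human list.

I will call regions rising about twofold or more on depletion, confirm entries overlapping them by at least 25% of either length, and plot both sets. My description will rest on confirmed entries, with features peculiar to the rest marked as suspect.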